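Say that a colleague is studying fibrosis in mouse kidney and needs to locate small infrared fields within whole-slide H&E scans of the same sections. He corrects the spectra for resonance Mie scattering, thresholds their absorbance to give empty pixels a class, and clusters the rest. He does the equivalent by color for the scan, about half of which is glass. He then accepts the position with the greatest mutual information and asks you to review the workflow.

A class for empty pixels does not make this search safe. Mutual information (MI) can still peak in a large background area, and these scans offer plenty.

First, he should rebuild the infrared mask from the integrated absorbance of uncorrected spectra, because Mie correction makes empty regions appear strongly absorbing. Background should carry label 0 in both images.

Next, he should test the search on a few fields identifiable from vessels or the capsule. The score to try first is restricted mutual information, a workable option whose independent advantage is still unconfirmed:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI counts all pixels, b is the fraction empty in both images, and m is the fraction empty in one alone. All logarithms share a base, and b = 0 makes the final term zero. Tissue over glass now carries a modest cost, while tissue classes can pair in any way.

He should compare α = 0 with α = 0.25 under otherwise identical settings. Failure at 0.25 alone calls for another look at the masks. Success at 0.25 means he should keep it for the kidney set.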